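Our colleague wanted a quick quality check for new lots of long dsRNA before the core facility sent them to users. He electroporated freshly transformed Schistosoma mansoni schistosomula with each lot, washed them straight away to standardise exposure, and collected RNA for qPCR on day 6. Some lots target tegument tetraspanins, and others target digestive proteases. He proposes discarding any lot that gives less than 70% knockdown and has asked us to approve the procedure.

The immediate wash is what stands out, because it could make perfectly good lots fail. In larvae this young, long dsRNA acts chiefly through prolonged soaking, most likely by being eaten from the first hours onward. A brief pulse by itself should lower tegument messages by around 50% and gut messages by 15% at most. His test would therefore make the protease lots look especially poor. Published electroporation figures can mislead here, since tipping a cuvette's 30 µg into 1 ml of culture also provides a full soak.

We recommend retesting without a pulse. He should hold about 400 larvae in 1 ml of Basch Medium 169 containing 5% serum and 30 µg/ml dsRNA until day 6. Both target classes should then exceed 75% knockdown. Genes expressed elsewhere may reach only 40–75%, so each target needs its own piloted threshold.

Experience varies between laboratories. Before rejecting anything, he should try one trusted lot by both procedures against irrelevant dsRNA, and validate delivery separately for siRNA or older worms.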